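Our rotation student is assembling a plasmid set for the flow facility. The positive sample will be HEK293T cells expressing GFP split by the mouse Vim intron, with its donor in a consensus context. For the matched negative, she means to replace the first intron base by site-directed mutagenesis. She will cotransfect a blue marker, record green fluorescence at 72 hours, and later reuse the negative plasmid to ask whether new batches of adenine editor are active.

The mutagenesis needs one more change. In this construct and cell line, replacing just one of the first two intron bases leaves cells fluorescent, whatever the replacement. Her negative would glow, and an inactive batch of editor could appear to work.

She should alter both bases, making the first an adenine that the editor can restore. The double change supplies the off state, and one edit supplies a single mutant that fluoresces. If she makes the second base a cytosine, the same plasmid can report cytosine editing too.

Before distributing it, she should transfect the parent, the double mutant and its expected edited products in separate triplicate wells without editor, adding blue-only controls. She should compare intensity as well as percent positive, since neither darkness of every double mutant nor parent-level brightness of the products is established. Likely bystander edits deserve their own clones, as an exonic one can eliminate fluorescence. The result won't vouch for other introns or single-copy lines.

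The facility should receive the double mutant that reads as background and has a strongly green edited product.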